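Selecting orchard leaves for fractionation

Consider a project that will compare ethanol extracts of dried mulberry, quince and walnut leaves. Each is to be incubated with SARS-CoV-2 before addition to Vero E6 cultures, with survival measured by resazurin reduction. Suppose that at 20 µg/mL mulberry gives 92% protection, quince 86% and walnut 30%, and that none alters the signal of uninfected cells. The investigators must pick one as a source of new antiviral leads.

These figures alone do not justify choosing mulberry. Chlorophyll in leaves can degrade to pheophorbide A, which is potent enough that a fraction of a percent can explain protection of this size.

Because its reported activity depends on the laboratory, the investigators should verify it locally. They quantify it by HPLC at 650 nm and assay authentic pigment across the levels found, illuminated just as the extracts are. A parallel light-protected plate shows whether lighting needs standardizing. If the pigment fails to protect under routine conditions, the original order stands.

If it protects, three independent dose-response runs define a curve, f, and each extract is scored as follows:

Excess = observed protection − f(extract dose × pigment mass fraction).

Were the curve to predict 85% for mulberry and 15% for quince, their excesses would be 7 and 71 percentage points. With assay noise of roughly ten points, mulberry would be consistent with pigment alone, although other actives would not be excluded. Most of quince's effect would remain unexplained. In that event, the investigators should confirm a significant excess in a separate run and fractionate quince first.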